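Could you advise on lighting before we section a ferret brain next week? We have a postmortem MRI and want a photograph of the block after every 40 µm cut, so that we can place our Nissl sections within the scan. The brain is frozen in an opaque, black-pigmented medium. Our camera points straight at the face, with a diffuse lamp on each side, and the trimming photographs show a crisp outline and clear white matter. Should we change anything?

Keep your arrangement. Special lighting is needed with paraffin, because buried tissue shows through the translucent wax. There you would photograph the polarized surface reflection, moving the lamp a few degrees off Brewster's angle so that knife marks do not overwhelm the anatomy.

Your medium is opaque, so it already hides the tissue beneath it. An oblique view would add foreshortening with no clear benefit. Photograph face-on, lock the lamps, focus and exposure, include a scale, and record which frame belongs to each section.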